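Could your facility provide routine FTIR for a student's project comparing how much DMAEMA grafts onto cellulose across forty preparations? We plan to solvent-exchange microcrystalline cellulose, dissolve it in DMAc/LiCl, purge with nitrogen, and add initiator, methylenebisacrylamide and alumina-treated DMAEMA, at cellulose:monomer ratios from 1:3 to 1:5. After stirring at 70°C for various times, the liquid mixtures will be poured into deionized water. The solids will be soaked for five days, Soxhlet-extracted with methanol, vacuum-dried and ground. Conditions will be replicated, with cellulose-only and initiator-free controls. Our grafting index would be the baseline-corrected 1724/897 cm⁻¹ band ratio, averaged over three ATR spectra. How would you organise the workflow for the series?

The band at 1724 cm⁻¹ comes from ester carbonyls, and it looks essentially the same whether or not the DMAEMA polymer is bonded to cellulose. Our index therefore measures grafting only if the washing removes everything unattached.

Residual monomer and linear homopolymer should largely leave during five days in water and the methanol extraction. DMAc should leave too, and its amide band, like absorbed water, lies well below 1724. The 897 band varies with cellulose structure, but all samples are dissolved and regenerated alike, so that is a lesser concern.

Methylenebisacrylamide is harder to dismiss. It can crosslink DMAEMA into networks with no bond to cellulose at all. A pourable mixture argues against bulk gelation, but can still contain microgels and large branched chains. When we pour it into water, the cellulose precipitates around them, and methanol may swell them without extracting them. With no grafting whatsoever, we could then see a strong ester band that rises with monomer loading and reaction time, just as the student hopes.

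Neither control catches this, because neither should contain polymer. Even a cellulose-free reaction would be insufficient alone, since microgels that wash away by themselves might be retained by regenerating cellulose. In any case, detecting the contamination would not remove it, and omitting the crosslinker would mean studying a different reaction.

Can we take the gel out before it is trapped? While the mixture is still in DMAc/LiCl, the cellulose is dissolved and the crosslinked particles are only suspended. That difference should let us spin or filter them out, and it disappears as soon as we add water.

I would therefore dilute each mixture about fivefold with DMAc/LiCl to lower its viscosity, centrifuge it, and filter the supernatant through a fine sinter. We then precipitate only the filtrate, wash as planned, and use its 1724/897 ratio. On the first samples, we should verify the separation, spinning until microscopy shows no particles and confirming that the washed pellet lacks the cellulose band. Very fine gel could still pass, so the ratio remains a relative index, but it is much less likely to be dominated by unattached polymer.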